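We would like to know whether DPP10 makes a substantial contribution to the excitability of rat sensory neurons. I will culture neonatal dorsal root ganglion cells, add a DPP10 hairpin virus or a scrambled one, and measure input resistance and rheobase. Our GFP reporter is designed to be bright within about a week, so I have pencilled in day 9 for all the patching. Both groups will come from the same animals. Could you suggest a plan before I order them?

I would add a second recording age to the first preparation. GFP will identify transduced cells, but it cannot tell you whether the electrical effect has reached its later size, and neither can your scrambled group. With the related protein DPP6 in mouse cerebellar granule neurons, the knockdown's effect on resting conductance is much smaller at 8–10 days than at about two weeks. I suspect that comes down to the cells' electrical maturity. Whether your sensory neurons need a similar wait is something to measure.

Divide one preparation into sister cultures. Measure input resistance and rheobase in around ten scrambled and ten DPP10 knockdown cells on days 8–10, and in the same numbers on days 14–18. For each measure, work out the difference between groups at each age. Then check the scrambled cells alone for a change with age.

Keep day 9 only if the differences and the scrambled values both agree across ages. If the effect enlarges or the baseline wanders, start with days 14–18. Order enough animals to cover both sessions.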